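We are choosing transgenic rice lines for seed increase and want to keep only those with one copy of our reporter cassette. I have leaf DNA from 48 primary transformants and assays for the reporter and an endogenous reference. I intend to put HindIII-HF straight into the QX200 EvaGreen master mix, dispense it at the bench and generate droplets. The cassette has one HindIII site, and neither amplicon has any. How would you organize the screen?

Incubate the reactions for 15 minutes at 37 °C before generating droplets, and verify cutting before screening. At bench temperature, HindIII-HF may barely cut in this supermix, letting tandem insertions pass as single copies.

Support for this is narrow, so check your reagents. Give 22 µL reactions (1× supermix, 5.5 U of enzyme, 140 ng of rice DNA) 15 minutes at each temperature. On a gel, an acceptable reaction should smear like a digest in restriction buffer, while untreated DNA stays large. Because smearing cannot prove that every copy separated, also compare several lines' counts with predigested aliquots.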